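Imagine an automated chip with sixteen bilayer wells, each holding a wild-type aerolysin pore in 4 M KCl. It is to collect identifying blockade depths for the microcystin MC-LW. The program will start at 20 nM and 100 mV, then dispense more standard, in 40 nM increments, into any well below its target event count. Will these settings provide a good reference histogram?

A single top-up takes MC-LW to 60 nM, well beyond its 25 nM working limit.

**Why does that matter?** Even at 50 nM, this pore gives two-level MC-LW blockades that confuse identification and often do not clear.

**What should happen when a well counts slowly?** Someone should examine its trace before anything is dispensed. Two-level events need dilution, while long, scarce events at 100 mV call for 160 mV.

**Which settings should be used?** Disable automatic additions, keep 20 nM and run at 160 mV, confirming single-level events in each well.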